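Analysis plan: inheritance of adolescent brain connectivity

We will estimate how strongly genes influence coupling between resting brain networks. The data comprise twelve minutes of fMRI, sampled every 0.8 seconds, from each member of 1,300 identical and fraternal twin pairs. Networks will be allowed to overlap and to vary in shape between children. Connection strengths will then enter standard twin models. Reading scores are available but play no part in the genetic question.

We will fit stochastic PROFUMO at 100 and 150 modes and confirm that the additional modes survive. A 25-mode fit will serve only for comparison, because it probably fuses temporally distinct subcomponents, and we could end up estimating the heritability of spurious edges. Larger fits represent those subcomponents alongside the intact networks, which should yield sparser and considerably more consistent connectivity at this scan length.

Survival will be counted for the cohort and each child, excluding empty and artefactual modes. Child-to-group map correlations under 0.1 or over 0.99 will be flagged. Classic PROFUMO can retain as few as about 40 modes, and replacing it may be insufficient, so we will also smooth uniformly to 5 mm FWHM and avoid subject-level SVD.

Edges will be Fisher-transformed partial correlations with Tikhonov parameter 0.01. Prediction of reading scores, cross-validated by family, will determine dimensionality.

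The benefit is not assured in adolescents, so we will compare consistency between unrelated children across fits. Before twin modelling, we will also verify split-half identification using time courses regressed without the group prior.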